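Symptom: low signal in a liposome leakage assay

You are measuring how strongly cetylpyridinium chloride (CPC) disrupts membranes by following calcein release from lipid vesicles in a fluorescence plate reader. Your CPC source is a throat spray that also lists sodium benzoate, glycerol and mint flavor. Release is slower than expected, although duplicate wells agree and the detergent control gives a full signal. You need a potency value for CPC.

Calling CPC a weak membrane disruptor could blame it for the effect of the spray's other ingredients. Benzoate can inhibit CPC, possibly by drawing it into micelles. The evidence is limited and comes from virus assays, so check it in your vesicles.

Run pure CPC, CPC plus the spray's level of benzoate, the spray and a CPC-free base, matching CPC concentration, lipid, pH and timing. Slower release with added benzoate indicates antagonism. If both signals saturate, read earlier or dilute. Take your potency value from the pure CPC wells.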